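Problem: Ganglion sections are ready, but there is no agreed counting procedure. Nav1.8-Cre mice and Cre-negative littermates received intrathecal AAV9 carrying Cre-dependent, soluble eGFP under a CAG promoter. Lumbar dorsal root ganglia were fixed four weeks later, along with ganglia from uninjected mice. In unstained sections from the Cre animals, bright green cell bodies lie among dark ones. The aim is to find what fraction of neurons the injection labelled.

Set one intensity cutoff from control tissue and apply it to an ordinary GFP immunostain. Protein counts become doubtful when a weak construct, such as a tag fused to the GluCl channel, leaves expressing neurons barely above background. That situation calls for in situ hybridisation against the tag's mRNA. Here the reporter is soluble eGFP, and positive cells already stand out without staining, so counting by protein is appropriate.

1. Select sections spread through each ganglion, far enough apart to avoid meeting the same neuron twice. Use the same spinal levels in every animal.
2. Block and permeabilise the sections. Incubate with anti-GFP and an antibody to a neuronal marker such as NeuN, then wash, apply fluorescent secondaries, wash again and mount. Stain all groups together.
3. Choose imaging settings that do not saturate the bright cells, and keep them unchanged throughout.
4. With genotype concealed, outline neurons that show a nucleus. Draw outlines in the neuronal marker channel so that GFP does not influence selection, then measure mean GFP intensity within each.
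5. Calculate the cutoff from stained, uninjected ganglia, for example as the mean neuronal intensity plus two standard deviations. Check on a histogram that it separates the dark population from the bright one.
6. Score roughly 300 or more neurons per mouse, and divide the number above the cutoff by the number scored.
7. Apply the same rule to the injected Cre-negative littermates. Positives beyond the rate in uninjected tissue indicate expression without Cre.
8. Confirm that labelled neurons are mostly small to medium in size, as expected for this driver. Inspect the spinal cord for labelled cell bodies, remembering that green sensory fibres in the dorsal horn are expected.

Report one percentage of GFP-positive neurons per mouse, followed by the group mean, its uncertainty and the leak estimate.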